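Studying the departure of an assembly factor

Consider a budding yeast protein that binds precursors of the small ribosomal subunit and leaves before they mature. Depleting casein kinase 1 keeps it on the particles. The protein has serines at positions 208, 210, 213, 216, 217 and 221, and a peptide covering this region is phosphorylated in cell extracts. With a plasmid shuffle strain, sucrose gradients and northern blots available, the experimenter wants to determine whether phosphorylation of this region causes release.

Test partial alanine mutants in the same round as the full mutant. A serine cluster can be both a release switch and part of a binding surface. Removing the principal targets may trap the factor, whereas removing every serine may loosen it enough to leave without phosphorylation. The full mutant can then appear entirely normal.

1. Choose a core using conservation, mapped sites and kinase preference. Here, 210, 213 and 216 have the three-residue spacing favoured by casein kinase 1. When no core is apparent, use the two halves and an overlapping central group.
2. Construct the core triple alanine mutant, the pairs 210/213 and 213/216, and the core plus 217. Mutate 208, 217 and 221 together to assess their role in binding. Include the six-site mutant, which redundant sites may require, and a core glutamate mutant.
3. Measure growth and gradient distribution for all of them beside wild type and, if viable, the deletion.
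4. Pursue the allele with the greatest retention. A release block should also cause precursor rRNA to accumulate, and overexpression may inhibit wild-type cells. The glutamate version should relieve the defects, although it may imitate phosphate poorly.
5. Treat partial and full mutants with purified kinase. Lower phosphorylation together with better growth in the full mutant suggests bypass. Test for extraction at lower salt or continued release after kinase depletion.
6. If defects are slight, combine the partial mutants with a mild allele of a neighbouring subunit that helps displace the factor.

The evidence for this reversal is limited to one protein, and weaker binding remains an inference, which makes step 5 important. Three substitutions are not necessarily best, and masking is less likely far from binding surfaces. Nevertheless, a healthy six-site mutant alone cannot establish that phosphorylation is dispensable.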